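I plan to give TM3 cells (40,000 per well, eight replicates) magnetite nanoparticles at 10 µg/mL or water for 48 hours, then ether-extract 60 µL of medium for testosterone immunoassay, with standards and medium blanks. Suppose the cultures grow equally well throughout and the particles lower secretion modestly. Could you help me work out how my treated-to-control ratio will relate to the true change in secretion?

A wrong ratio with normal standards and blanks would most plausibly come from something confined to treated wells, such as particles binding testosterone. At 10 µg/mL, removing even 10% requires a partition coefficient of roughly 10,000 L/kg, which is implausibly high for a neutral steroid on hydrophilic iron oxide. Ether should also recover loosely bound hormone while leaving particles behind, making assay interference unlikely. Proportional extraction losses cancel between groups.

Background does not cancel. TM3 cells secrete little testosterone, so serum steroids or solvent residue could be a sizeable share of the signal. If background equalled control secretion, a true 20% fall would read as 10%. The planned medium blanks reveal this, provided they contain the same complete medium and are extracted alongside the samples.

The blank-corrected ratio, (treated − blank)/(control − blank), should therefore approximate the true secretion ratio, so 0.8 means about 20% less testosterone released. Equal growth makes this a per-cell change as well. Readings must lie clearly above the blank and within the standard curve, and the figure represents net accumulation over 48 hours, so it would understate the final reduction in rate if inhibition developed late.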